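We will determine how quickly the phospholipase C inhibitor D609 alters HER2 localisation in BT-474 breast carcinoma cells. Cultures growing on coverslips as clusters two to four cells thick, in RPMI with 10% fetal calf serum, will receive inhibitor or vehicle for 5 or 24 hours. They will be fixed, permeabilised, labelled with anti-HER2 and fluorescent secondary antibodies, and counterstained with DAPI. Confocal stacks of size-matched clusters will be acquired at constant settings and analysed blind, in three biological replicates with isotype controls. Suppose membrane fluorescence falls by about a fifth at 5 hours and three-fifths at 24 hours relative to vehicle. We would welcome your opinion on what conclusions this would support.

Because BT-474 cells grow in tight clusters, antibody access to the inner cells deserves a moment's thought. These clusters are only two to four cells thick and are permeabilised, however, so ordinary incubations should reach throughout. Any modest dimming with depth would be shared by the size-matched vehicle clusters and largely cancel. To mimic a three-fifths loss, the drug would have to make permeabilised clusters far less accessible, which is implausible at this thickness.

Provided the three replicates agree, the result supports the conclusion that D609 progressively reduces membrane-associated HER2, to about 80% of the vehicle signal at 5 hours and 40% at 24 hours. Constant settings, blind analysis and time-matched vehicle controls make this a sound comparison. The change has begun by 5 hours, but most of it develops afterwards, with the signal reaching half of control somewhere between the two time points. Intracellular fluorescence in the same stacks will indicate whether HER2 accumulates inside the cells as it is lost from the membrane.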